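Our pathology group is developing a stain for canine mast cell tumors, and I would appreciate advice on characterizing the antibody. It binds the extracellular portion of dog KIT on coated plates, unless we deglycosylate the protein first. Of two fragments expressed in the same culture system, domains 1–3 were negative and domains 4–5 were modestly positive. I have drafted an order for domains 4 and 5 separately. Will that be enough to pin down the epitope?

Add domains 1, 2 and 3 to the order, and compare all five with both fragments and the full extracellular protein on the same day. Your strongest binder could lie within the negative fragment, since trimming a construct sometimes reveals binding even without a change of cells. How often is unknown, as the evidence is limited, but your present order could never detect it. Bring in independent antibodies to check each domain where you can.

Regard any hit, including 4 or 5, as provisional. List its N-glycosylation sites and make a separate mutant for each. Restricting the list to oligomannose positions would miss an antibody that needs a complex glycan. Titrate equal amounts, then express the area under each curve as a fraction of the wild-type area. Substantial losses flag likely contacts, while gains may mean a shielding sugar has gone.

Before naming the epitope, rebuild the flagged changes in full extracellular KIT, one at a time and all at once, and test a construct without that domain. Should binding persist, either other sites substitute or the fragment misled you, and you can report only recognition of the isolated domain.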